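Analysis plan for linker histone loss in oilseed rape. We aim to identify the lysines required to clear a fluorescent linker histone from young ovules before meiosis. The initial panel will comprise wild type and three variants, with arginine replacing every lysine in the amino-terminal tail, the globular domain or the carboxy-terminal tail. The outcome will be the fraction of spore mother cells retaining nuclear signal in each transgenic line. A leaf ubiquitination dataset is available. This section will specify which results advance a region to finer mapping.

Interpretation. A variant that persists advances to subdivision. A variant depleted like wild type is recorded as unresolved, and its lysines remain candidates. In Arabidopsis female spore mother cells, a large folded-domain block in H1.1-RFP is cleared normally although it includes a substitution that causes persistence by itself. Whether the rape histone behaves this way is unsettled, so we will assume that it can.

Follow-up constructs. Lysines will be ranked using the leaf dataset. About six of the highest-ranked will be changed to arginine together. A stabilizing set will be split into the suspected site alone and the remaining sites. A depleted set will be followed by single substitutions or smaller combinations.

Scoring. An observer blind to genotype will score several independent lines per construct at the stage when wild type is depleted. Unexpected negatives will be sequenced.

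Decision. For every depleted domain variant, we will image its best-supported single-site mutant alongside it and wild type. A persisting single mutant advances as a site needed for normal removal, regardless of its domain's result.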